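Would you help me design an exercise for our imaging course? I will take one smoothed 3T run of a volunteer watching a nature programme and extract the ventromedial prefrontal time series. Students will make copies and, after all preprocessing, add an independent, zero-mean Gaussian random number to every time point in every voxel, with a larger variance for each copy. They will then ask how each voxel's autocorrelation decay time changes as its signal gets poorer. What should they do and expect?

They should expect shorter decay times. Caution is needed when comparing different voxels in the original recording, because in this region and type of scan, lower temporal signal-to-noise ratio (tSNR) tends to accompany longer autocorrelation. That relation differs between labs and needs checking in each dataset. Your students, however, will compare each voxel with itself after adding independent draws. The added noise is white by construction and the underlying series is unchanged, so the ordinary reasoning applies.

1. Have them record each voxel's starting variance, s², and its tSNR, using the mean before denoising divided by the temporal standard deviation.
2. Add noise with variance v equal to 0.5, 1 and 2 times s². Apply no temporal filtering afterwards, as that would make the noise correlated.
3. Compute autocorrelation out to 100 seconds. White noise adds variance without adding expected covariance between time points, so values at nonzero lags shrink by about s²/(s² + v). When the two variances are equal, expect the correlations to halve.
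4. Fit a·exp(−bt) + c in the same way for every copy, and find where it reaches 0.1. That time is ln[a/(0.1 − c)]/b. Flag fits with no crossing at a positive time, including any that start below the threshold.
5. Repeat with fresh random numbers and summarise across repeats, since a single noisy fit can move in either direction.
6. Recompute tSNR for each copy, and plot each voxel's decay time across noise levels. The lowered curves will generally reach the threshold sooner.

Regressing out tSNR would remove the effect that the exercise is meant to show. Have the students report the unadjusted decay times and read the shortening as the effect of added white noise.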